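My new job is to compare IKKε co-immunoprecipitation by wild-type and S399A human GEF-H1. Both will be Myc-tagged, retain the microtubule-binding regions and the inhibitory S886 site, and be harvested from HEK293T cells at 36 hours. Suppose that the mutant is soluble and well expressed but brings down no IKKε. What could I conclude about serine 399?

The whole argument would hang on one substitution doing only what I intended. Parts of a protein are often used for more than one purpose, so the unintended effect can pass for the intended one. Structural biologists meet this with the herpes protein gB. Prolines meant to block its final shape also cost it its native closed shape, probably because both need the same straight helix.

My intended casualty is a contact, but the protein's ability to stay switched on could go too. I'd then call S399 essential when IKKε can bind without it.

For this mutant, that is known to happen. S399A strongly increases inhibitory phosphorylation at S886, and adding S886A recovers binding. So an empty lane alone wouldn't establish a contact. I'll run wild type, S399A, S886A and the double together, blotting precipitates for bait, IKKε and phospho-S886. After dividing by bait, I'll judge S399A against wild type and the double against S886A, since lifting inhibition can itself increase binding.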